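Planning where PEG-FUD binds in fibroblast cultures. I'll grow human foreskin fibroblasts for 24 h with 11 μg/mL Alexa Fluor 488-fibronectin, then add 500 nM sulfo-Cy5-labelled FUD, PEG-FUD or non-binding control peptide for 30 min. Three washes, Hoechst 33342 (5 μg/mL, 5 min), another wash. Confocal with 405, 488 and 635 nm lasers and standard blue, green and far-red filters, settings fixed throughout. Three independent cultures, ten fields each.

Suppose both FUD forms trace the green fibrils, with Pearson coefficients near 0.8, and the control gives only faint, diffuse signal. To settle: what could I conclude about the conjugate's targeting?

Starting with what goes into the dish, your far-red signal could come from intact conjugate, free dye or residual unPEGylated FUD. Free sulfo-Cy5 is hydrophilic, should wash away and has no reason to trace fibrils. Labelled free FUD would trace them, but it would have to supply most of the bound signal to mislead you. That is unlikely with a purified conjugate, as is extensive cleavage within 30 minutes. The washes then remove unbound peptide and peptide attached to soluble fibronectin, so you are imaging the fraction retained by the cell layer.

At the microscope, bright green fibrils could in principle leak into the far-red channel and create the correlation. However, Alexa Fluor 488 and Cy5 are widely separated, the 635 nm laser does not appreciably excite the green dye, and very little green emission passes a far-red filter. Hoechst would give a nuclear pattern. Your control is also a direct test: it contains the same green fibrils imaged at the same settings, so leakage strong enough to explain the result would produce far-red fibrils there too. Faint, diffuse signal excludes that and also argues against the dye driving attachment.

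You could therefore conclude that PEG-FUD retains FUD's ability to target fibronectin fibrils in fibroblast matrix, with a similar distribution at confocal resolution. Together with FUD's known binding and the negative control, that is good evidence that PEGylation preserves specific targeting under these conditions. Pearson coefficients near 0.8 describe matching patterns at 500 nM, so they do not establish equal affinity or equal amounts bound, which would take a titration.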